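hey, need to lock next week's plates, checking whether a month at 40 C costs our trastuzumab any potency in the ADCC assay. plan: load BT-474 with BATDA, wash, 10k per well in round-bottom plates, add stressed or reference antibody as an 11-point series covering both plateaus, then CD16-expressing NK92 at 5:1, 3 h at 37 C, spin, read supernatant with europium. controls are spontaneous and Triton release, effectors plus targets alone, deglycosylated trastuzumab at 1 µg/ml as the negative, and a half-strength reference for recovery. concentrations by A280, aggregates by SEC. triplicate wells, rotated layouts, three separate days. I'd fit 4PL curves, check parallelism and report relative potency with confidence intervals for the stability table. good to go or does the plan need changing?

What matters for a relative potency is whether anything besides activity could shift the stressed curve against the reference. Concentration is the first candidate, since a month at 40 C can cause evaporation or produce aggregates that scatter at 280 nm. Dosing by measured A280 handles evaporation. Scatter should be small at the modest aggregation expected for formulated trastuzumab, and your SEC would flag substantial soluble aggregate.

Aggregates could also bind CD16 more avidly and mask some loss of monomer activity. That would affect only the stressed sample, so it wouldn't drop out of the ratio. However, your table reports the potency of the material as it stands, and you will have SEC, both plateaus and parallelism to help interpret it. Formulation carryover is unlikely to matter after dilution to ADCC concentrations.

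Label leakage is the main practical weakness of BATDA, but three hours is within its usual working window. Both antibodies see the same loaded targets, and your spontaneous and Triton wells will show whether enough range remains. Background killing by NK92 is likewise shared and directly measured, while rotated layouts spread out timing effects. Trastuzumab's direct growth inhibition of BT-474 takes days, so it should contribute essentially nothing to release.

The deglycosylated negative is suitable because it retains HER2 binding while losing most CD16 engagement. Incomplete deglycosylation could leave some killing at 1 µg/ml, but that would be visible against effectors plus targets and wouldn't enter the potency ratio. Finally, abundant HER2 could make maximal killing insensitive to damage, but you are measuring a horizontal shift across full curves, and the half-strength reference checks that a twofold loss is recovered.

Go ahead and lock the plates as planned. I'm fairly confident that none of these risks would materially bias the result unnoticed. If potency comes out near 100 percent, your confidence interval will show how large a loss remains possible in this assay.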